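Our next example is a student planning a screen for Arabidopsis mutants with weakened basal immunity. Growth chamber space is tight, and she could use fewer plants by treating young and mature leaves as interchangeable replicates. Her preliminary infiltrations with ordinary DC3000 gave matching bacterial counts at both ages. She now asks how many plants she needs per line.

Before calculating that, ask whether those leaves really are interchangeable. DC3000 makes coronatine, which probably conceals age differences by weakening salicylic acid defenses. She should infiltrate each age with the wild type and with an existing coronatine-deficient mutant, verify equal delivery, and count at 48 hours. If young leaves exceed mature ones only for the mutant, with an age × strain interaction to support it, resistance differs. She should then fix leaf age and size the screen accordingly. The evidence across labs is mixed, so her own pilot must decide.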